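A fly geneticist would naturally assume that a gene is essential if RNA interference and somatic CRISPR both sicken the animals. Yet inherited nulls may be healthy. Both methods are judged by general ill health, so separate artifacts possibly pass for one real effect.

Likewise, optical readings at two detector spacings can agree while understating a working muscle's oxygen loss, probably because each includes overlying fat. Both pairs of tests leave one route to error open.

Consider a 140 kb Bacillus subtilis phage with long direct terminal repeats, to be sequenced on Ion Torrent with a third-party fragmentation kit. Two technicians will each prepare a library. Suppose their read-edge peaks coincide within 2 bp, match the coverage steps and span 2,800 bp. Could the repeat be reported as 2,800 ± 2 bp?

That margin comes from comparing results of one protocol, and an error common to them contributes nothing to their scatter. Like the two light paths, peaks and steps sample the same material. Should terminal fragments be depleted, both technicians would obtain the same underestimate.

With the Ion Xpress kit, equally convincing peaks can lie about 75 bp inside one terminus. The cause is unknown, so another kit is under suspicion until checked.

Drop the margin, and report approximate ends with a likely minimum of 2,800 bp. Test each end separately by Sanger sequencing of virion DNA, using outward primers 150–250 bp inside the repeat. Look for a halving of signal with an untemplated A, and measure the repeat using the base before each A.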